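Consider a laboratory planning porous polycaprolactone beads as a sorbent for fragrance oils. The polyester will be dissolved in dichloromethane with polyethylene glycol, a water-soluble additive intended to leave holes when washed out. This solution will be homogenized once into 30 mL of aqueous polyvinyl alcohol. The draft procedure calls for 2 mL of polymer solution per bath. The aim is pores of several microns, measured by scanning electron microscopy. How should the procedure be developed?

The volume of polymer solution should be treated as a possible control on pore size. In a related system, 80/20 PLGA/PVP (a polyester and a soluble pore former) in dichloromethane, pores reach micron scale at 2–2.5% of the bath volume. They are submicron at 1% and small or absent from 3%. The draft uses nearly 7%, which would yield dense beads if polycaprolactone behaves similarly.

Begin at 0.6 mL, or 2%, alongside batches of 0.3, 0.75 and 0.9 mL. Keep the stock solution, speed and vessels the same. Examine the washed beads by electron microscopy, fracturing several to expose pores beneath any skin. Confirm an intermediate optimum with a second batch and adopt it. Extend the series if the optimum falls at an end. If the series is flat, keep 2% and try more pore former.

A student might ask, "Can we count on 2% working with our polymers?" No. That figure comes from a different polyester and additive, so it only tells you where to begin. Make the four small batches and use the ratio their images support.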